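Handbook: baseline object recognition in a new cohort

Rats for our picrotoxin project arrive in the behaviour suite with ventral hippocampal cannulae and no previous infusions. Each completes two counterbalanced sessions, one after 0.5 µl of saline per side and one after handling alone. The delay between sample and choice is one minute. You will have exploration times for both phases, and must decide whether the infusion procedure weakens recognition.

Ventral picrotoxin can cause seizure signs and reduce sampling at 100–150 ng per side, even in unstressed rats, mimicking forgetting. These animals have received only saline, so that cause is absent and the ordinary analysis applies.

1. Exclude rats with under 5 seconds of exploration in either phase, because such small times give unstable scores.
2. Calculate (novel − familiar)/(novel + familiar) for each session, because this expresses preference relative to total exploration.
3. Test each condition's mean against zero, to confirm that the task produces novelty preference.
4. Compare saline with handling using a paired test and confidence interval, because each rat is its own control. The comparison is worthwhile at one minute, since brief delays can still involve the hippocampus, particularly its dorsal part.
5. Read the result at face value, with no seizure rescoring, because no convulsant was given. If preference is clear and similar in both conditions, pass the cohort.

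Reports on picrotoxin tolerability and short-delay dependence are mixed, so check those in our animals when drug sessions begin.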